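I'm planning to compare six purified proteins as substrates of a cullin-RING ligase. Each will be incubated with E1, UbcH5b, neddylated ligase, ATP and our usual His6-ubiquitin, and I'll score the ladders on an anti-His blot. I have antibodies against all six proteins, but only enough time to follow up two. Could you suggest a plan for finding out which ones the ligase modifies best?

Change the ubiquitin first, and run the comparison with the untagged protein. His6-ubiquitin can make a good substrate look poor. SCF-Fbxw5, for example, modifies the kinesin MCAK weakly with it and much faster with untagged ubiquitin. Whether other ligases behave this way is unsettled, but a similar effect here could cost you your best candidate.

1. Start with 75 µM untagged ubiquitin, 0.2 µM candidate, 170 nM E1, 1 µM UbcH5b and 0.15 µM neddylated ligase. These amounts suit MCAK and may need adjusting.
2. Add ATP, incubate at 30°C and take several samples over 45 minutes.
3. Include a reaction without ligase for each candidate.
4. Blot with your substrate antibodies, since anti-His won't detect this ubiquitin.
5. Compare the fraction of each protein modified before the reactions level off.

A clear, ligase-dependent signal with His6-ubiquitin would still show that a protein can be modified. A faint one would be no reason to discard it, so choose your two from the untagged reactions.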